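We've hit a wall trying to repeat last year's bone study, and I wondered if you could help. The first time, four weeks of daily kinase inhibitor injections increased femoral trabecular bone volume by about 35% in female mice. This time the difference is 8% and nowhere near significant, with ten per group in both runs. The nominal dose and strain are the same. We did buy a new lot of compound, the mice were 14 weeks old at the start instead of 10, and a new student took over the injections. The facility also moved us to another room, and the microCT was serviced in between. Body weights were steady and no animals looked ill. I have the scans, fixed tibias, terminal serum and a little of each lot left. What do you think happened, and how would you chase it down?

My best bet is age, compounded by a first result that overestimated the effect. By 14 weeks, growth has slowed and females of strains such as C57BL/6 are losing femoral trabecular bone, so a drug acting on newly forming bone has less to work with. The lot and injections come next, with the scanner and room less likely.

1. Analyze both runs together and test the treatment by study interaction. With ten per group, 35% and 8% may be statistically compatible. Compare controls too, since a shifted baseline suggests age, room or scanner.
2. Reanalyze the scans blind, with matched regions and calibrated thresholds. Check phantom records across the service, and scan both sets of tibias together if calibration moved.
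3. Compare lots by LC-MS and quantitative NMR, checking salt form and solubility in your vehicle. Replace the lot or correct the dose if they differ.
4. Watch the student prepare and inject a dose, looking for settling or leakage. Serum drug levels help if collection times after dosing were comparable.
5. Measure serum P1NP and CTX, and examine tibial growth plates and TRAP staining. A weaker response despite equal exposure favors age.

If nothing turns up, compare vehicle and drug at both ages, using one verified lot and powering for a 15 to 20% effect. Give calcein seven and two days before collection so you also get formation rates.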